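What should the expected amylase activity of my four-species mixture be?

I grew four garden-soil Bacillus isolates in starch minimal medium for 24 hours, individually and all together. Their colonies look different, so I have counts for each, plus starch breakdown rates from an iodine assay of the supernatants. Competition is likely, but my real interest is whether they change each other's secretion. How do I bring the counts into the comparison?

Bring them in through a calibration curve for each isolate. Multiplying counts by monoculture activity per cell assumes proportionality, whereas amylase can saturate. A competitor that drops to a third of its density but remains saturated contributes about three times what that multiplication predicts, which looks like induction.

Start by confirming that rates add in blended supernatants, correcting for dilution. Then grow all four separately to a spread of final densities covering both sets of counts, with starch and harvest time unchanged. Fit V(n) = un/(K + n), where u is maximum activity and K is the density giving half of it. Try a line through the origin too, since saturation is not established for every system.

Add the curves at the mixture counts to get P, and at the individual counts to get S. Check S against your summed monoculture measurements, which are an adequate expectation themselves if nobody leaves the plateau.

Report P − S as the growth effect and observed activity minus P as the apparent secretion change, each with propagated uncertainty. The latter also contains any calibration error.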